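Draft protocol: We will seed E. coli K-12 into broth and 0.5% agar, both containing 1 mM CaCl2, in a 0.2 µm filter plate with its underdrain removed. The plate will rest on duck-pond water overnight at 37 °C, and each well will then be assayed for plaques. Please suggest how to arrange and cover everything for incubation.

Comments: These are small cultures whose only water supply lies across a porous floor. Touching a liquid doesn't guarantee replenishment from it, since water can escape as vapour or seep towards a lower level.

Your pond water won't reliably keep the wells full. Under a loose lid they shrink, probably by one or both routes. Broth titres fall and soft agar can yield nothing, so the pond could seem free of phages. Close the wells completely: phages enter without evaporation drawing them up, and E. coli supports enrichment without vents.

1. Press adhesive PCR film onto every rim, keeping pressure off the membranes.
2. Rest the plate on the sample in a lidded tray, and wrap the joint with Parafilm.
3. Compare well volumes before and after incubation. If they drop, fix the seal and repeat before accepting a negative.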